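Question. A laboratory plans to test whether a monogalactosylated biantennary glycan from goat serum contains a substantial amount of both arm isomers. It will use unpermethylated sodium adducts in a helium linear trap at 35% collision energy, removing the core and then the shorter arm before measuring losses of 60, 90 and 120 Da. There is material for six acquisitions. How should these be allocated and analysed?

Model answer. Six identical acquisitions would all reach the measured ion by the same series of cleavages. Repetition estimates scatter, but cannot expose an offset introduced by a shared preparation. It merely makes disagreement with an unsuitable reference look more convincing.

In this plan, the isomer with the longer 6-arm always has its 3-arm cleaved last. Empirically, and without a known explanation, its ratio of 90 Da to 60 Da loss is then about 1.5 instead of the ordinary 0.7. A test against 0.7 could confidently declare a pure sample mixed.

A sensible allocation is three acquisitions as planned and three from the intact glycan with the core removed last. Average the sets separately. A longer 6-arm should give 4 : 6±1 : 1±0.5 in the first and 5 : 3.5±1 : 1±0.5 in the second, so the 90 Da loss can lead without any 1→3 linkage being present. Assign 1→3 only when that loss is at least five times each of the other two. Suspect a mixture when it exceeds the range for its own route but falls short of that dominance.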